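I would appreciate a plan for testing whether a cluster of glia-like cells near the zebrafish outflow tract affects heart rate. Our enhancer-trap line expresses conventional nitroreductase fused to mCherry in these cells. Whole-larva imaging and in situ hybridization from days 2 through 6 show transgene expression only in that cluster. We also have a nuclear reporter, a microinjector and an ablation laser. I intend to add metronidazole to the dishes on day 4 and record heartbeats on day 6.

Adding the drug to the dishes is appropriate. Delivery needs more thought when a driver such as gfap puts nitroreductase in the central nervous system as well as the heart. A bath then attacks both, and injection into the caudal vein can favor the cardiac population. Your expression data show only the intended cluster, so there is no second sensitized population to protect.

1. Cross in the nuclear reporter and sort the larvae by fluorescence. Counting nuclei will help you distinguish missing cells from dim ones.
2. Divide both carriers and noncarrier siblings between metronidazole and matched vehicle. The noncarriers will show whether the drug changes heart rate without ablation.
3. Pilot fresh metronidazole at 5 and 10 mM for 24 hours from day 4, keeping all dishes dark. Select the mildest treatment that removes the cluster while leaving noncarriers healthy, and rinse thoroughly afterward.
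4. Use the pilot's variation in heart rate to set group size at 16 × (standard deviation / smallest important difference)². Spread each group across several dishes and clutches.
5. Record heartbeats on day 6 with temperature, mounting and anesthesia held constant, since each can shift the rate. Score the movies without knowing the treatment.
6. Image the cluster, count its cells and subtract background from the mCherry measurements. Express signal loss as 1 − treated mean / vehicle mean.
7. Estimate the drug's effect on rate in carriers, subtract its effect in noncarriers, and report that difference with a confidence interval.
8. For independent confirmation, destroy the cluster with your laser and compare those larvae with their own sham controls.

If the cells disappear, the rate change is specific to carriers, and the laser reproduces it, you have good grounds to attribute the effect to the cluster. Your driver already supplies the selectivity, so you can leave the microinjector on the shelf.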